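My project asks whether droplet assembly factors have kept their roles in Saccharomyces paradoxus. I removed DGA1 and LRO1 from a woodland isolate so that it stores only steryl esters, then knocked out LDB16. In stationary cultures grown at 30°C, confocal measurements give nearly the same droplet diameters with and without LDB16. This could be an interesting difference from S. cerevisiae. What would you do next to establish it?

S. cerevisiae would look much the same under those conditions. When it makes only steryl esters, growth at 30°C leaves too few sizeable droplets for seipin complex defects to stand out. A day at 37°C increases ester stores and droplet numbers, and the mutants then display both minute and oversized droplets.

Try that before claiming a species difference. I cannot promise that it transfers, particularly as S. paradoxus often tolerates heat less well.

1. Seed triplicate cultures of your parent, the ldb16Δ strain, and a matched sei1Δ strain at OD600 0.1 in synthetic medium with 2% glucose and no inositol.
2. Give them **24 hours at 37°C** and 200 rpm, alongside a 30°C set.
3. Establish that they survive and reach stationary phase.
4. Stain with BODIPY, count droplets in at least 100 cells, including zeros, and compare distributions of around 1,500 diameters per strain.

An unchanged mutant is informative only when the parent's count rises and sei1Δ is visibly disturbed. If your isolate cannot take the heat, delete all four neutral lipid acyltransferases and induce ARE1 from a galactose promoter instead.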